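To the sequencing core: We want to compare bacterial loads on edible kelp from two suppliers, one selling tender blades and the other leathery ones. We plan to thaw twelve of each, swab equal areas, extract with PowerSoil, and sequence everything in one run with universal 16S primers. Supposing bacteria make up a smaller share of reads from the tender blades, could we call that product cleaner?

Reply: Variation between runs is the usual concern, but your samples will share one. I am more concerned that you are rubbing a surface whose interior also answers to your assay. Whatever the rubbing releases joins the total, so a fraction can reflect how easily the surface breaks.

Your primers amplify chloroplasts, and kelp swabs can be rich in chloroplast reads, probably because swabbing ruptures the outer cells. If tender blades tear more readily, which is only my suspicion, they would look cleaner while carrying just as many bacteria.

So you could not draw that conclusion. Measure load by cell counts per area, and collect the sequencing samples by washing, which can reduce chloroplast reads even after freezing. Shake 1.5–5 g of blade in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover for two hours at 25 °C and 180 rpm. Clear debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes. Since bead-beating soil kits can carry over more chloroplast DNA, extract that pellet with the QIAamp Fast DNA Stool kit, accepting a low yield for cleaner amplification.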